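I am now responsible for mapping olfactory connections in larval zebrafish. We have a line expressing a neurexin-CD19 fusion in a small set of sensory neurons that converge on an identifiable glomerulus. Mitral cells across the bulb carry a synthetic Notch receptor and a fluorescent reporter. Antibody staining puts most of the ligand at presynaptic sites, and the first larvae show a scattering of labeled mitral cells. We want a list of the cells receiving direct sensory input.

Before making that list, I need to know whether this ligand leaves unconnected cells dark. In flies, neurexin fusions label projection neurons of the wrong glomeruli despite looking presynaptic. The likely reason is residual ligand at nonsynaptic contacts, and axons in a fish bulb also pass cells they do not synapse on. Our staining cannot exclude that.

Synaptobrevin and syndecan fusions are the better starting choices in flies. That evidence covers few glomeruli, findings from other labs are mixed, and I cannot assume it transfers to fish. This is how I will check.

1. I will define non-partners in advance as mitral cells whose dendrites are confined to glomeruli that our donors do not innervate.
2. Alongside neurexin, I will test the ligand's extracellular domain placed after synaptobrevin's transmembrane segment and at syndecan's amino terminus. I will use a receptor with the neuroligin intracellular domain.
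3. I will keep the receptor restricted to mitral cells and use a membrane-bound reporter, so that each dendrite is traceable.
4. For every ligand, I will count labeled non-partners and compare them with age-matched larvae lacking the donor driver. A count above that background disqualifies the construct, however good its staining. Cells entering several glomeruli will be scored separately.
5. I will compare labeling in the donor glomerulus with an independent anatomical count of its mitral cells. Where cells are missing, I will stain for tagged receptor, since low expression could hide a partner.
6. I will vary ligand expression and repeat the non-partner count at each level.
7. For ligands that pass, I will report the fraction of bulbs in which each partner type appears.

Step 4 matters most, because otherwise a longer list would simply look like a more sensitive tracer. New entries stay candidates until paired recordings or electron microscopy confirm them.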